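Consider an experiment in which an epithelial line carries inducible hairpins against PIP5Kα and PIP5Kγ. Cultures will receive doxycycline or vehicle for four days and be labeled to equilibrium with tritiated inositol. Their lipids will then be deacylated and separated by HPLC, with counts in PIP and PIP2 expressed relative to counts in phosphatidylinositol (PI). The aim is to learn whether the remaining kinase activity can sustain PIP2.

Begin with the PI peak. In MCF10A cells, silencing both kinases lowers measured PI, possibly by reducing each cell's supply, with no significant drop in viability. A different line and detector need their own check, since the arithmetic is unchanged:

Fold change in PIP2/PI = fold change in PIP2 per cell ÷ fold change in PI per cell.

If both lipids fall to 0.8 of control, the ratio reads 1.0, while unchanged PIP reads 1.25. This looks like successful compensation with accumulating substrate, however closely the replicates agree.

Prepare at least three matched experiments. Correct PI counts only for recovery of an added standard, and calculate a confidence interval for induced relative to uninduced cultures. Keep the ratio if that interval excludes any shift that would alter your conclusion.

Otherwise, test whether an independent measure of input, such as protein, is precise enough to resolve the effect. If it is too noisy, record compensation as undetermined and run a 30-minute inhibitor dose series against vehicle, checking PI again and confirming with a second compound.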